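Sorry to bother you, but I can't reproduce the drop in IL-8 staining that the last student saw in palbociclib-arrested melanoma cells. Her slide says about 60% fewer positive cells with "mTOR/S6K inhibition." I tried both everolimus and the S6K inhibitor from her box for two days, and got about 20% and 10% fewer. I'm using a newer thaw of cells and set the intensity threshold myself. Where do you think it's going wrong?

It's no bother. My first suspicion is that you're running a different treatment from hers, since "mTOR/S6K inhibition" doesn't specify a drug, dose or schedule. These are the likeliest differences, in order.

- She may have treated for longer or used another compound. Inhibitor added with palbociclib for a week can do much more than two days on arrested cells, and Torin1 blocks mTOR more completely than everolimus. Ask her or check her notebook, including whether she combined drugs or used brefeldin A to trap IL-8.
- Your thresholds may differ, which can greatly change the percentage of positive cells. Use one rule, such as the 99th percentile of proliferating controls, and compare per-cell intensities too.
- Her stocks may have deteriorated. Check that they suppress phospho-S6 Ser240/244, and replace them if not.
- Your thaw may respond differently. Confirm arrest and IL-8 induction, and test for mycoplasma.

Start by running her raw images through your analysis. If you get about 20%, the difference is in the scoring. If you get 60%, compare vehicle, 20 nM everolimus, 100 nM Torin1 and the S6K inhibitor, given either throughout palbociclib treatment or for the last two days. Save the medium for an IL-8 ELISA normalized to cell number. Judge the repeat mainly by the mTOR inhibitors, since an S6K inhibitor can suppress phospho-S6 yet barely lower cytokines in RAS-senescent fibroblasts, and might do the same in your cells. If nothing works despite phospho-S6 loss, go back to a vial of her cells.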